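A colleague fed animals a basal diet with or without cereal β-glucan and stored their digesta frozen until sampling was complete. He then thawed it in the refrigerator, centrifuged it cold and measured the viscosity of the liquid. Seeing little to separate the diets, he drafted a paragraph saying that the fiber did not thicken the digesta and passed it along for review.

Remeasure with a heating step before drawing that conclusion. Freezing can mask essentially the entire β-glucan effect, and careful cold handling does not bring it back. Warm a sealed portion of each supernatant at 80°C for 10 minutes, mix and cool it, then read it alongside an unheated portion at the same temperature and shear rate. Controls need this too, as heat can about double their viscosity. Report both readings, and subtract heated control from heated treatment. That difference reflects recoverable thickening, while physiological values call for fresh samples.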